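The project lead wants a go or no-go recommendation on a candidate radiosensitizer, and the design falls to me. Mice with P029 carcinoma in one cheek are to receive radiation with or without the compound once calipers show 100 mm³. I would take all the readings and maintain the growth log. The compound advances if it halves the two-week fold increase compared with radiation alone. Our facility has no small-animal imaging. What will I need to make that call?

The whole recommendation hangs on a starting volume I can't verify. When one person follows irradiated P029 cheek tumors with the log in sight, 100 mm³ frequently corresponds to barely any tumor on CT, and only about 60% of CT change reaches the caliper record. A useful compound could miss our cutoff because the ratios are distorted.

Our lab may differ, so I'll shuffle enrollment-stage mice with vehicle-injected ones. A coworker with no access to their identities or histories will measure each cheek, entering zero if no tumor can be felt, then repeat after another shuffle.

If the two sets stay apart in both rounds, blinded readings may be adequate for entry. If they overlap, I'll try randomizing on a set day after implantation. I have no proof that this design does better, and large tumors will still read low, while changes in shape could pass for changes in volume.

Neither result gives me imaged baselines. I'll ask the lead to replace the fold-increase rule with a comparison of later absolute volumes before we dose anything.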